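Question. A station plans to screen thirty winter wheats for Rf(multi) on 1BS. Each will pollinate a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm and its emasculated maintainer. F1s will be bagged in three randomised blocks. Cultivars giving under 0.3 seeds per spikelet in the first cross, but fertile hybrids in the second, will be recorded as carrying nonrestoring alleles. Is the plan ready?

Model answer. The scoring rule assigns a hybrid's failure to one gene, while the control varies something else. A control can implicate only the factor that it changes. Here that is the cytoplasm, so nothing singles out 1BS, and the screen risks undercounting restorers.

The rule needs amending. Near-sterile F1s in this system can produce backcross plants with ordinary seed set, still on one copy of Rf(multi). This is unexplained and not widely replicated, but recovery is the likeliest outcome.

Record low scorers as unresolved, and cross those F1s as females to the maintainer. Select 1B + 1RS.1BL offspring by markers, expecting about half. Count seed in bagged heads, with the sterile line, wheat-cytoplasm plants and a single-dose restorer alongside. Around 2 seeds per spikelet, matching that restorer, indicates a functional allele. Reserve "nonrestoring" for sterility that holds through additional backcrosses and with a different tester.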